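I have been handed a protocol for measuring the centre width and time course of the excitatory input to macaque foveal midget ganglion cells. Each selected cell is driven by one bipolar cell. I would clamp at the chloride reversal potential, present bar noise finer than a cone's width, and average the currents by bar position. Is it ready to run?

I would be inferring an input's properties from a downstream recording, which is risky when several sources are merged. A biofilm assay that dissolves a whole well's stain can lose a change on the bottom beneath the signal from the rim. In models of direction-selective cells, summation similarly conceals differences in input size, orientation and surround, even when these generate substantial tuning.

But that requires multiple inputs whose fields can blend. These cells have one bipolar cell apiece, so there are no neighbouring inputs to blur its profile. The excitatory map describes the input I want.

I will run the protocol as written, recording until split-half estimates agree. I will take the time course from the central position and measure width at half maximum at the response peak.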